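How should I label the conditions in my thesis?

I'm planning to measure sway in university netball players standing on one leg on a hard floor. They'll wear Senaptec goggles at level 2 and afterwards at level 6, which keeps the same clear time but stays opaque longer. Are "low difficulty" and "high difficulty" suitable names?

Most people would simply follow the dial, but level 6 can produce no more sway than level 2 in this task and order. Nobody yet knows why, and practice may contribute. It blocks more vision while also flickering more slowly, so name the conditions by both properties: 50% occlusion at 5 Hz for level 2, and 82.5% at 1.75 Hz for level 6. Analyze them as categories. Pilot both orders where safe, comparing sway velocity and failed attempts, and use "high difficulty" only if level 6 is reliably harder whichever comes first.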